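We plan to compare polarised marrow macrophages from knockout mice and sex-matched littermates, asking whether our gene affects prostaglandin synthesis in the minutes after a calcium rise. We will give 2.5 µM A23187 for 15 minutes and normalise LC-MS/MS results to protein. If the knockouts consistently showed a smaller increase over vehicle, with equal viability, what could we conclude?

A single borrowed test can undersell a weak responder, much as an antibody that types receptor variants on donor cells can miss them on engineered cells, probably because receptors are sparse. In your macrophages, ionophore can similarly understate capacity compared with *Staphylococcus aureus*-conditioned medium (1% v/v, 3 hours). Laboratories disagree on this, so capacity surveys should check it.

But that error requires treating the ionophore response as a measure of everything the cells can make. You are asking about rapid calcium-driven synthesis itself, which is exactly what ionophore tests. Run the 15-minute assay as planned and compare genotypes with the mouse as your replicate. A consistently smaller increase would support the conclusion that losing the gene reduces rapid calcium-driven prostaglandin formation.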